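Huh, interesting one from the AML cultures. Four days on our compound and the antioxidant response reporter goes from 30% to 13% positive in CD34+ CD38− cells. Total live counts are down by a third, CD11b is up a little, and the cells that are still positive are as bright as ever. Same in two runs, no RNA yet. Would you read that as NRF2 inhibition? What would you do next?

Not yet. My first bet is that you're losing reporter-positive cells from the gate. General NRF2 inhibition should usually dim the remaining positives, and yours are as bright as ever.

With live counts down, selective killing or arrest of those cells is the leading candidate. Differentiation out of the CD34+ CD38− gate comes next, given the CD11b. True inhibition in only a subset remains possible, and could itself cause either.

Start with your existing files. Calculate absolute numbers of positive and negative cells in each CD34/CD38 population. Positives accumulating among CD38+, CD34− or CD11b+ cells suggest differentiation. Positives vanishing with no gain elsewhere suggest killing, while a matching gain in negatives within the gate suggests the reporter is switching off.

Next, sort positive and negative CD34+ CD38− cells, treat them separately against vehicle, and follow counts, annexin V, CD11b and reporter at one, two and four days. Take RNA at 6 and 24 hours for NQO1, GCLM and HMOX1, before the population shifts. Include a challenge with about 5 µM sulforaphane, with and without compound, to test whether induction is blocked. If cells are scarce, prioritize the early RNA.

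I'd believe inhibition if targets fall early and induction is blunted while viability holds. If it's selective killing, test normal CD34+ cells alongside, because sparing those could be the more interesting result.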